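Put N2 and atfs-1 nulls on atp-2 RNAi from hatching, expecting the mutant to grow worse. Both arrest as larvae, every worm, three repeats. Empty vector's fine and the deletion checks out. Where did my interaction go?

Your interaction is most likely hidden by the strength of the knockdown. Strong atp-2 RNAi from hatching arrests wild type by itself, so the mutant has no room to do worse, and these runs can't tell you whether an interaction exists.

Dilute the atp-2 culture with empty vector bacteria at matched OD, trying 100, 50, 25, 10 and 5 percent plus vector alone. Put about 50 synchronized L1s of each strain on duplicate plates, and score the fraction reaching L4 or adulthood at 48, 72 and 96 hours at 20°C. You want a dose at which N2 is delayed or small but mostly gets there. Repeat three times at that dose and its neighbors, since diluted RNAi varies between batches, and test for a genotype by treatment interaction. Body length from photographs will catch differences that a simple arrest score misses. If you still have the old plates, check whether the mutants arrested smaller or earlier.

You can also weaken the knockdown with less IPTG. The right amount depends on the clone, so pilot 0.25 and 0.1 mM beside 1 mM, matching the plates to the cultures and inducing the vector control identically. With either method, check by qRT-PCR that atp-2 knockdown is similar in both strains.

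If the series jumps straight from healthy to arrested, start feeding at L2 or L3 and measure adult size and brood, or switch to cco-1 RNAi, which usually lets N2 reach adulthood. Diluted spg-7 RNAi is also a useful comparison as a standard trigger of the ATFS-1 response.

Should both strains decline together across intermediate doses, check that those doses induce hsp-6p::GFP in a wild-type background. If they do, ATFS-1 is being activated but probably contributes little to growth under this particular knockdown.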